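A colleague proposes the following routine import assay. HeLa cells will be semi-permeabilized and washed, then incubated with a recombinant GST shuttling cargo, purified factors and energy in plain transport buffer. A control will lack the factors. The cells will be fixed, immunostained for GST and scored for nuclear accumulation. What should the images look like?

Most people would start with this plain buffer, keeping detergent away to spare the nuclear envelope. The complete reaction should give nuclear accumulation, but cytoplasmic background may make it hard to score. That background is probably cargo adhering non-specifically to what remains of the cytoplasm.

My main suggestion is to put 0.01% Triton X-100 in the transport mix itself. Expect a dimmer cytoplasm, perhaps with some residual staining, around nuclei that still accumulate cargo. The envelope's response depends on dose: antibodies enter at 0.25% and remain excluded at 0.01%.

I would revise the plan as follows.

1. Begin with conditions where the benefit is established, namely 1 µM GST-NES-NLS and purified factors for 60 minutes at room temperature. Recheck it if you add cytosol or incubate warmer or longer.

2. Load parallel coverslips with no blocker, 1% BSA and 0.01% Triton. The BSA must be 10 mg/mL, as 0.1% cannot be assumed equivalent.

3. Fix, stain and image them identically. Look for loss of cytoplasmic signal with nuclear signal preserved. Triton should have a slight edge over BSA by eye.

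4. Take extra coverslips through the entire incubation and stain for an intranuclear protein such as PARP, skipping the detergent normally used in staining. Nuclei should be negative after 0.01% Triton and positive in a control treated with 0.25%.

5. Check that unfixed nuclei exclude a cargo-sized dextran, because the PARP test speaks only for molecules as large as antibodies. If dextran enters only when Triton is present, lower the dose or move to BSA.

6. If an export stage follows, include the same Triton concentration in that mix.

Keep the original buffer if its background proves negligible or Triton makes no difference. Otherwise, once the integrity controls pass, adopt 0.01% Triton for the routine assay.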